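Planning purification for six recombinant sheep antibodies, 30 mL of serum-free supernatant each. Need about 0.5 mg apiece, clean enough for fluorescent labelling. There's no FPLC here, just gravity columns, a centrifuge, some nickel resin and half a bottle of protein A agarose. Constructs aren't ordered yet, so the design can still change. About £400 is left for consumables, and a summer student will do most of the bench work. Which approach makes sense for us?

I'd order the sheep variable regions on human IgG1 constant regions and use your protein A, which binds sheep IgG1 poorly.

Rock each clarified supernatant with 0.2 mL of settled resin for two hours, pour into its own gravity column and wash with 10 mL PBS. Elute with 0.1 M glycine, pH 3, collecting 0.2 mL fractions into 20 µL of 1 M Tris, pH 8.5. Exchange thoroughly into PBS, since both compete with NHS dyes, and check a gel.

You'll need about 25 mg/L to cover losses, so have the student try one first and keep the flow-through.

If you need sheep Fc, or anti-human secondaries would interfere, choose by subclass, since resin charts often describe mixed serum IgG. Sheep IgG2 generally binds protein A better, so test one on your resin. For sheep IgG1, or if capture fails, buy 2 mL of protein G agarose, which should fit your budget. His tags work too, but purity is usually lower and some media strip nickel.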